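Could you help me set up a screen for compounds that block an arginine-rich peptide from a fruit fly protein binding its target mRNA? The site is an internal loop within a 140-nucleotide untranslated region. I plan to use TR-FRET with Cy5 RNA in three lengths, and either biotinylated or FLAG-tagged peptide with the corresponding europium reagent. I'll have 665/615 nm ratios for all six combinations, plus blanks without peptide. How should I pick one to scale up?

The usual choice is the combination furthest above its blank, but that comparison cannot tell you whether the light depends on your loop. With Tat peptide and TAR RNA, biotin-streptavidin detection and full-length RNA both stay bright after the binding bulge is removed. The dimmer combination of FLAG peptide, europium anti-FLAG and a short Cy5 hairpin responds to inhibitors. This is known for one pair in one buffer, so your fly reagents need their own test.

Expand the pilot before adjusting concentrations. For each candidate, substitute an identically labeled loop mutant for the RNA. Separately, substitute an identically tagged binding-site mutant for the peptide. Each change should take the ratio much closer to the blank. Next, add excess unlabeled wild-type peptide or RNA to the normal pair, which should suppress the signal. Unlabeled mutants should not.

Scale up a combination that meets all these conditions, even if it is the faintest, and calculate its Z′ against competitor-treated wells. If none qualifies, change the detection reagents or RNA construct and repeat the pilot.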